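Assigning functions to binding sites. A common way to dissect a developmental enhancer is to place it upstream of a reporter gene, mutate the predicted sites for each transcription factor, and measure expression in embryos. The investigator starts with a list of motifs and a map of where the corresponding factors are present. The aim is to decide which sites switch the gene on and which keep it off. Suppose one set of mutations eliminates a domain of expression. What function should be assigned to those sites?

Removing an activator and releasing a repressor can produce the same loss of expression. In Drosophila embryo reporters of the even-skipped stripe 2+7 enhancer, mutating predicted Caudal sites eliminates stripe 2, while mutating Hunchback sites weakens it slightly. Both look activating, yet the stripe reappears when the mutations are combined. The sequences at the Caudal sites prevent Hunchback from repressing, an arrangement called counter-repression. How widely it applies to other enhancers is not established.

To test a required site, choose a factor that is present in the same cells and represses elsewhere. Mutate its sites both in the intact enhancer and in the mutant that lost expression. Compare these two constructs with the wild type and the original mutant, all at one genomic insertion site.

Infer counter-repression if the added mutation restores expression but gives no increase on its own. Rescue by itself is insufficient, as loss of ordinary repression can produce it too. Failure to rescue leaves either activation or another repressor possible. Until the four constructs have been compared, describe the sites as required for expression.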